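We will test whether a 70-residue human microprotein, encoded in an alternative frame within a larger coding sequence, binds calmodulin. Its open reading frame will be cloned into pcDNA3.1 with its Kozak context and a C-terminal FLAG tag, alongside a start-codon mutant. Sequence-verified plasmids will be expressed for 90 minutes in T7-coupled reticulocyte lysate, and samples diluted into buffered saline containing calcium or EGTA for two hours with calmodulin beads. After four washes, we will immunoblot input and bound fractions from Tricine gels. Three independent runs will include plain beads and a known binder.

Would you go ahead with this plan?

The controls cover most of the ordinary ways this pull-down could mislead. The start-codon mutant ties the FLAG band to the intended reading frame, plain beads reveal sticking to the matrix, and Tricine gels suit a product of roughly 9 kDa. Poor expression or interference from globin would show in the input lanes. The lysate contains its own calmodulin, but dilution and excess immobilised protein should limit competition, and the known binder offers some check on that.

A convincing positive could be harder to interpret. Translation in lysate is a fair stand-in for the cell when the product is a soluble protein, but the lysate has essentially no endoplasmic reticulum. Alternative frames can readily encode hydrophobic stretches, and a 70-residue product may be little more than a signal peptide or transmembrane helix with a tail. With no membrane to enter, that segment stays available, and calcium-loaded calmodulin grips exposed hydrophobic helices quite promiscuously. Binding could then be reproducible, absent from plain beads and abolished by EGTA, yet involve a surface that is buried or cleaved off in cells. None of the listed controls would distinguish this, although without the sequence I cannot say whether it applies.

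I would run the sequence through signal peptide and transmembrane prediction first, and proceed exactly as written if neither appears. If one does, translate in parallel with microsomes present from the start, pellet them, and use calmodulin in solution to test for calcium-dependent co-sedimentation, with the start-codon mutant's membranes as background. Binding that persists after insertion would support an interaction with the mature microprotein, whereas binding seen only without membranes may just be capture of an uninserted chain.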